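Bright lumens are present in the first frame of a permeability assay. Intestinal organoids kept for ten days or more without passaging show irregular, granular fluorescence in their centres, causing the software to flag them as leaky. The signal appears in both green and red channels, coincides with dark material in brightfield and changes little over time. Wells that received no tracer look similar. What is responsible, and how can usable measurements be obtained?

This is almost certainly autofluorescence from shed dead cells and mucus, which accumulate in the closed lumen as organoids age. Its presence without tracer rules out leakage as the source.

Use younger cultures. Break the organoids open when passaging, wash away the debris with a gentle spin (about 100 to 200 g), and assay three to five days later. Exclude dark, debris-filled lumens by a brightfield rule set before treatment.

If older organoids are essential, image each before adding tracer and subtract its own baseline, keeping the settings identical. Measure a clear part of the lumen in a confocal section, normalise to the surrounding medium, and set the leak threshold using untreated and EGTA-treated controls. Should background still dominate, switch to a far-red dextran, since autofluorescence is usually much weaker there.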